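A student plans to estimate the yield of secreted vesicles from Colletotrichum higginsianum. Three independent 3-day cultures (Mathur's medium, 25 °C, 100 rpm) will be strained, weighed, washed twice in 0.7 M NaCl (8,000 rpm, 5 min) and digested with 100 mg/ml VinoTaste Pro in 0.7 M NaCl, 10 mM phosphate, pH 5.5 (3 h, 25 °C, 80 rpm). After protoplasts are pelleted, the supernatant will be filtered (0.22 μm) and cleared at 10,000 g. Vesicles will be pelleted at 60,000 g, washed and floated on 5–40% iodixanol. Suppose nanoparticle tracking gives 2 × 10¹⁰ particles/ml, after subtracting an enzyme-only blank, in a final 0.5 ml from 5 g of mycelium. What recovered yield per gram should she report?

Nanoparticle tracking gives a concentration, so the first step is to convert it to the total number of particles recovered. Taking the reading as the concentration in the undiluted final suspension:

2 × 10¹⁰ particles/ml × 0.5 ml = 1 × 10¹⁰ particles.

The mycelium was weighed after straining, so dividing by its mass gives a yield on a wet-weight basis:

1 × 10¹⁰ particles ÷ 5 g = 2 × 10⁹ particles/g.

Could the enzyme preparation have supplied many of those particles? At 100 mg/ml it brings in a great deal of material, and particle tracking cannot distinguish a protein aggregate from a vesicle of similar size. However, filtration and the clearing spin remove large aggregates, and flotation separates buoyant membranes from denser protein. The enzyme-only blank accounts for what remains from that source, and it has already been subtracted, so no further deduction is needed.

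Some vesicles will be lost during filtration, pelleting and gradient collection, but she is reporting what she recovered, so these losses need no correction either. The figure describes material released from washed mycelium by wall digestion, since vesicles already shed into the medium were discarded at the start.

She should do the same calculation for each of the three cultures, using its own mass and final volume, and give the mean and standard deviation. For the values supplied, the recovered yield is **2 × 10⁹ particles per gram of wet mycelium**.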